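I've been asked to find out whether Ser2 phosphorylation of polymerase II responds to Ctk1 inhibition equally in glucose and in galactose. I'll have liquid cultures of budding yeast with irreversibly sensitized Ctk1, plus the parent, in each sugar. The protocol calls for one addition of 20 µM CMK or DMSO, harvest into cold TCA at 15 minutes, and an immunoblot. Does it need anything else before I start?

What matters is how long the cells sit in the drug. CMK inhibition wears off in broth, with phosphorylation at least partly back after 60–90 minutes. Labs disagree on this, so for an hour-long treatment I would first check our strain against its parent over time.

These cells go into TCA at 15 minutes, though, which is before recovery. Extra doses would serve no purpose. I'll follow the protocol as written, normalize to total polymerase, and compare the drop in Ser2 signal between the two sugars.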